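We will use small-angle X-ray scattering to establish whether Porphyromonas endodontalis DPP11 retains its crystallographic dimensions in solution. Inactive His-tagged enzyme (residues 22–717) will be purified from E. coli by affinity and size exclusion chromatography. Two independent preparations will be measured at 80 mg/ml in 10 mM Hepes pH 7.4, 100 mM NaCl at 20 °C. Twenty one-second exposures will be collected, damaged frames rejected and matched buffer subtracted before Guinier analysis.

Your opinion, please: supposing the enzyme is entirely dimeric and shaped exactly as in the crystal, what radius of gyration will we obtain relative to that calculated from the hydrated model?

The natural expectation is that a dimer with exactly its crystal shape will give the radius of gyration calculated from the hydrated model. Size exclusion, matched buffer and rejection of damaged frames all support that comparison.

However, Guinier analysis reports the size of a single particle only when the molecules are positioned independently, and 80 mg/ml is very concentrated. For a dimer of roughly 160 kDa, this is about 0.5 mM, which puts neighbouring centres roughly 15 nm apart. The dimer itself will be on the order of 10 nm across. The protein alone fills about 6% of the volume, and its effective share is larger once hydration and shape are included.

At that spacing, the molecules exclude one another substantially. The resulting structure factor lowers the intensity at the smallest angles, probably by tens of percent, flattening the Guinier slope or bending the plot downwards. The 100 mM NaCl screens much of the charge repulsion but cannot remove excluded volume. Attraction between dimers could offset or reverse the effect, but it would have to be appreciable, and nothing described suggests it. Buffer subtraction does not correct for these interactions, and both preparations will share the bias, so their agreement would offer no reassurance.

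The enzyme should instead be measured in a dilution series, for example at 1, 2, 4 and 8 mg/ml, with extrapolation to zero concentration, or by SEC-SAXS. Check that the forward scattering gives the dimer mass, and include the tag and any unresolved residues in the model. The concentrated data may still be useful at higher angles.

As proposed, the experiment should give an apparent radius of gyration clearly smaller than the calculated one, if a valid Guinier region can be fitted at all. The enzyme would look more compact in solution even though its shape was unchanged.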